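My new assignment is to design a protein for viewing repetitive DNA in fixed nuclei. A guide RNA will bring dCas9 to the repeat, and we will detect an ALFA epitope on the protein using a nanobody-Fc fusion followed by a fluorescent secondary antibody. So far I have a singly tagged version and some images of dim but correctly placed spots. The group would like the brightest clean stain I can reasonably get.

Most people would first add a few tags, perhaps three per end with spacers, hoping to leave dCas9 undisturbed. That forfeits about half the signal I could have. Under two-layer detection, each doubling from three to twelve copies roughly doubles brightness, while short spacers contribute nothing measurable. My design will therefore carry six at each end. I won't push to twelve at each, where staining weakens and background climbs. This layout is not a proven optimum, and its support comes from one plant repeat, so I will check it beside our existing protein at equal concentration.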